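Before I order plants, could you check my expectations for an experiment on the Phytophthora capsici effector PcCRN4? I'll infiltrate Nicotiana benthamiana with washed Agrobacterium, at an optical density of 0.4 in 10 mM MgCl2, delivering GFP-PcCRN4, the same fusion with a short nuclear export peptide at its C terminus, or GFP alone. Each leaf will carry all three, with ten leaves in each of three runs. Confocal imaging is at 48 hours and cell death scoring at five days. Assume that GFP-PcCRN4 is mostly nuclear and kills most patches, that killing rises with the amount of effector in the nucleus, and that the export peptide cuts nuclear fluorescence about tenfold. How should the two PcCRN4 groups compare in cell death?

I first ask what the score responds to. It records tissue collapse accumulated over five days, whatever the cause. Washed Agrobacterium at an optical density of 0.4 in magnesium chloride normally causes little more than mild yellowing in N. benthamiana, and the GFP patch on each leaf will reveal any such background.

Could the remaining nuclear effector hide a difference? Export does not prevent entry, so some protein will still be there. For killing to stay unchanged, a tenth of the usual amount would have to nearly saturate the response. Since the unmodified fusion kills most patches rather than all, and killing rises with nuclear dose, that much excess seems unlikely. Some delayed death would not surprise me.

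I also wonder whether the peptide could disable the effector directly, since CRN activity generally resides in the C-terminal region. If location were irrelevant and the peptide harmless, both fusions would kill equally, whereas a damaging peptide could mimic the effect of export. Short additions are often tolerated, though, and here dependence on nuclear dose is already assumed. Any damage would reduce killing further, so it cannot reverse the prediction. It matters only if you want to use the result as independent proof of a nuclear requirement. For that, I would add a fusion carrying a mutated, export-inactive peptide and check on a blot that the proteins are intact and similarly abundant.

I expect the export-tagged group to show clearly less cell death than GFP-PcCRN4 at five days, with fewer patches responding and weaker or later necrosis in those that do. It may approach the GFP-only background, although tenfold less nuclear fluorescence need not mean tenfold less death. The paired comparisons on your thirty leaves should show this well, so I would order the plants.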